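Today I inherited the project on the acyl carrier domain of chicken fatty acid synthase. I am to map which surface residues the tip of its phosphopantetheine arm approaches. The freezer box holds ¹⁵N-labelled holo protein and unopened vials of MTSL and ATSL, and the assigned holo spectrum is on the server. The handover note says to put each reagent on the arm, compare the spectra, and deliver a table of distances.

The signal will come from amides relaxing faster whenever the nitroxide swings near them. To isolate that effect, I need a radical-free arm that moves the same way. ATSL might not give me one, since its head group can pin the arm in two long-lived states. I would see one mass but paired peaks at the residues I care about most, and using half a pair would stretch my distances. That warning rests on little evidence, but reducing MTSL changes only one hydrogen, so I will do that.

I will label reductant-free protein with tenfold excess MTSL (16 hours, 20 °C), gel-filter it and verify its mass. All paramagnetic spectra and amide proton R₂ rates must come first. That same tube then gets fivefold excess ascorbic acid from 200 mM stock for two hours at 25 °C. I cannot substitute DTT or TCEP, which would cut the tag off.

Once the pH is right and recovery has plateaued, I will measure again and confirm single peaks against holo. My distances will come from Γ₂ = R₂(paramagnetic) − R₂(reduced).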